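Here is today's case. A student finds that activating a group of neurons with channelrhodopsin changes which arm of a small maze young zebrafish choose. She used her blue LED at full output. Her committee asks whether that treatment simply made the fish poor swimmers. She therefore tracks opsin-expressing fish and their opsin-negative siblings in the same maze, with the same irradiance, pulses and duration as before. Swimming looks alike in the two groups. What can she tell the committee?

She should estimate the difference in swimming at exactly the setting she used for the choices, and answer from that. She already has the right data.

Now, some of you will want her to turn the LED down first. Remember when that matters. If you see nothing at full output and conclude that the neurons play no part in a behavior, you have stretched one light dose into a claim about all of them. Effects can show up in dim light and disappear in bright light, and activation can even change direction. For that claim you would need lower doses, with controls at every one.

But look at what she was asked. The committee wants to know whether one particular treatment impaired swimming, and she has reproduced that treatment in the same maze. Whatever dimmer light might do, it cannot have spoiled choices made at full output. She is not extrapolating to any other dose.

So we proceed normally. First, she decides how large a motor deficit would have to be to interfere with choosing an arm. Second, she calculates speed, turning and time spent immobile for each fish during illumination. Each fish counts once, however many video frames she has. Third, she takes the opsin group's mean minus the sibling mean for each measure and puts a confidence interval around it. Fourth, she checks that both groups move well enough to reach either arm, since two equally impaired groups would also look alike. Finally, she asks whether her intervals exclude the deficits she defined. If they are too wide, she needs more fish at this same setting.

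If they do exclude those deficits, she can tell the committee that the stimulation used in her choice experiment caused no meaningful impairment on these measures. She lists the light parameters beside that statement, and the control is complete.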